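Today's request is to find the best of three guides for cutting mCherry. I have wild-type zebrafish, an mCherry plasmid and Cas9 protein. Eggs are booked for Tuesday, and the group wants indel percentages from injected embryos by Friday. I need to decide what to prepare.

I need sucrose cushions. Plasmid stranded in the cytoplasm probably stays intact, so my usual whole-embryo prep could make all three guides look dead. I'll inject the plasmid, then ribonucleoprotein separately at double my genomic dose. On Wednesday I'll grind the dechorionated embryos cold, pellet the nuclei, and clean them twice through 1 M sucrose at 5,000 × g for 8 minutes. Only that final pellet supplies the template for ranking. Since the evidence is slim, I'll also sequence the cytoplasmic fraction, which should show less editing.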